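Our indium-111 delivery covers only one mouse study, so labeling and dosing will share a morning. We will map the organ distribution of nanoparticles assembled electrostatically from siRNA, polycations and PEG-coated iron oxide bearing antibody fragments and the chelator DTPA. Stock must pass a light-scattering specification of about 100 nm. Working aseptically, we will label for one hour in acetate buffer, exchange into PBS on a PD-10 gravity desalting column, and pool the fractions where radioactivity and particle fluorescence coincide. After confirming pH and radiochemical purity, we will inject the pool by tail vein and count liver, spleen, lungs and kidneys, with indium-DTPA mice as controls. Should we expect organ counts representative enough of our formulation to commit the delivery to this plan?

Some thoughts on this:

The counts will follow the indium, so they represent your formulation only if the label stays attached and the injected particles resemble the stock. Free indium would bind transferrin and distort the distribution, but desalting and your purity check address that, and DTPA holds indium well enough for ordinary biodistribution work. Residual acid is also unlikely to matter after buffer exchange and a pH check.

Particle size, however, is measured only before labeling. These assemblies depend on charge balance, and acetate labeling buffers are usually acidic, which increases protonation of polycations and antibody fragments. Moving into PBS then shifts the charge again, screens repulsion and introduces phosphate, which can bridge polyamines. PEG offers some protection, but the particles could still aggregate or partly come apart.

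Would you notice? A PD-10 column sends essentially everything above a few kilodaltons that passes through it into the same early fractions. Intact particles, modest aggregates and released iron oxide carrying DTPA could all show coincident radioactivity and fluorescence, with excellent radiochemical purity. In the mouse, aggregates of several micrometers lodge in lung capillaries, and smaller ones favor liver and spleen. You could read either as the formulation's natural distribution. The indium-DTPA controls would not expose this, because that small chelate simply clears through the kidneys.

I would not commit the delivery until you have rehearsed the whole procedure with nonradioactive indium, matching the concentrations, buffers, column and waiting time, and measured the final pool by light scattering. I cannot say that a size change is more likely than not, but it is a credible risk that your current checks would miss, and the dosing morning leaves no time to fix it. If the pool remains near 100 nm with a distribution like the stock's, proceed with reasonable confidence. If it shifts, adjust the labeling conditions before the isotope ships.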